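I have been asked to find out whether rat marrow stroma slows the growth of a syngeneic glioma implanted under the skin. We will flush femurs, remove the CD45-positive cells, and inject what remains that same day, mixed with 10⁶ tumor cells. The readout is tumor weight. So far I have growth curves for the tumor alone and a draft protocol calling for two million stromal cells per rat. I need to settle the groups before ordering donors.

I should build the main comparison around 10⁵ stromal cells per rat, or one per ten tumor cells. Suppression by fresh marrow stroma can fade as more is added. In mouse melanoma, it can be clear at one per ten, slight at equal numbers, and gone at two per tumor cell. Our draft sits exactly where I might miss it.

Rats and gliomas need their own titration, so I will hold the tumor dose at 10⁶ and add 0, 10⁵, 10⁶, or 2 × 10⁶ stromal cells. If numbers allow, I will include 3 × 10⁴, since the optimum could be lower. I will plan on about twelve rats per group and weighing at about two weeks, checking both choices against our growth curves.

The evidence for this dose pattern is narrow, and laboratories disagree, so I must confirm our best ratio with a separate marrow preparation. If anyone runs the draft first and sees nothing, my next move is to cut the stroma to 10⁵. Any negative conclusion will name the doses tested.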